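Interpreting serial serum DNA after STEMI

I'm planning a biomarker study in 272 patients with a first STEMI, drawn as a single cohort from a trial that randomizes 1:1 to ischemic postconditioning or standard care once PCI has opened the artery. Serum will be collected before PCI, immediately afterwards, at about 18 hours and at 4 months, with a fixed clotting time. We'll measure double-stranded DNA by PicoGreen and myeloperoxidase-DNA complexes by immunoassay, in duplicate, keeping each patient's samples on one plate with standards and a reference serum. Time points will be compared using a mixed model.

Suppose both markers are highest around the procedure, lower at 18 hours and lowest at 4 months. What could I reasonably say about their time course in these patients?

My first thought is that I'd be pooling two arms, and postconditioning could change DNA release by changing reperfusion injury. But it cannot affect the pre-PCI sample, and it reaches only half the patients. To create the overall decline, it would have to produce a large change in that half while the controls stayed flat. A brief modification of reperfusion is much more likely to adjust the size of the response than to reverse its order, and a treatment-by-time term in the mixed model would show any divergence.

I take the use of serum more seriously. Leukocytes release DNA during clotting, so each reading includes material generated in the tube. A fixed clotting time removes handling variation, although acute samples will still contain more neutrophils, and procedural heparin can affect both clotting and the assays. These effects could appreciably change the size of the early peak. Still, neutrophil counts usually remain high at 18 hours, so cell numbers alone would explain the early fall poorly, and an acute rise is expected with coronary thrombosis and tissue injury. I would therefore keep the description, but attach it to serum levels. Quantifying what was circulating would need promptly separated plasma.

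So I could reasonably say that, in these patients with a first STEMI, serum double-stranded DNA and myeloperoxidase-DNA were highest around PCI, had fallen by about 18 hours and were lower still at 4 months. I'd report the pooled within-patient changes with confidence intervals and show the arms alongside. The pattern is consistent with acute cell injury and neutrophil extracellular trap release that subsides with recovery, with myeloperoxidase-DNA being the more neutrophil-specific marker. I'd treat 4 months as a convalescent reference, and I wouldn't claim an exact peak time or that PCI caused the elevation, since the levels were already high beforehand.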